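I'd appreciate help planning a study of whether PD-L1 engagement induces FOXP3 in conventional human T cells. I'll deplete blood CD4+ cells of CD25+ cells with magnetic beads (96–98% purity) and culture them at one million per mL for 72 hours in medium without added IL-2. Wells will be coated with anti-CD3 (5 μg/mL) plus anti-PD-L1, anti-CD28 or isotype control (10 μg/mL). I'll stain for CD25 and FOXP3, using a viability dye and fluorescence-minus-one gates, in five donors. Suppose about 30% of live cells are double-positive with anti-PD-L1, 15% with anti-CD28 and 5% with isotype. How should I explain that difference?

Bead depletion removes most existing Tregs, leaving a few percent FOXP3-positive cells at most. Could their outgrowth explain 30%? They would need roughly three or four doublings while the other cells barely divided. Tregs proliferate poorly without added IL-2, and the first division takes much of your 72 hours, so this is implausible. All three conditions also share the same starting population.

The best explanation is that PD-L1 engagement during CD3 stimulation induces CD25 and FOXP3 in previously negative cells, giving twice the frequency seen with anti-CD28 and six times that with isotype. Since activated human T cells can express FOXP3 without being suppressive, describe this as induction of a CD25+FOXP3+ phenotype.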